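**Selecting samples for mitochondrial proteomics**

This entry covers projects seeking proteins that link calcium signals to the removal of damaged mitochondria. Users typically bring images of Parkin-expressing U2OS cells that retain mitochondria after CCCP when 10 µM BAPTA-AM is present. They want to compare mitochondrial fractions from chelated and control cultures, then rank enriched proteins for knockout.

1. Postpone harvesting. At 10 µM, BAPTA-AM can suppress all autophagy, so your ranking could reflect undegraded cargo.
2. Test vehicle, 2.5, 5 and 10 µM, with and without CCCP. The usual candidate, 5 µM, rests on RPE1 cells alone.
3. Blot paired wells with and without bafilomycin A1 (200 nM, 2 h). The increase in normalized LC3-II measures flux, which one band cannot.
4. Submit samples only at a dose that inhibits clearance while keeping flux near vehicle. If none qualifies, perturb calcium genetically, because chelation cannot establish specificity.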